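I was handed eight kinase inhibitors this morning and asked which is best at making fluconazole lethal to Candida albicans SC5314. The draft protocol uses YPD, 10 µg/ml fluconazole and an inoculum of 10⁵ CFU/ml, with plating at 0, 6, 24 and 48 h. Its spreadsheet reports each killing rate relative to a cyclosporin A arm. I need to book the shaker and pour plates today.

The reference is a calcineurin inhibitor, and the schedule ends before its survivors may show themselves. Cyclosporin cultures can regrow by 72 h while a partner that tied them early stays at the detection limit, so relative rates could mislead me. The evidence is thin, but my own cyclosporin arm will test it. I will book a third day and plate washed cells from every flask, including 100 µl undiluted. I will rank on log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), call undetectable counts tied, and list 24 h killing separately.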